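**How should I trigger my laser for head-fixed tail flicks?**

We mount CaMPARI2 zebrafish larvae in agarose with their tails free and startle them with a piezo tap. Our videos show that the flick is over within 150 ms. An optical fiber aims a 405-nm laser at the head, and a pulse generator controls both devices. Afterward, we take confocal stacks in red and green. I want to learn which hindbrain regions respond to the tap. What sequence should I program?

**Best answer**

Have the laser come on 750 ms after the tap, when the tail has long been still. CaMPARI2 generally records a brief burst best with light starting about 500-750 ms after the stimulus. Firing at 250 ms to catch the calcium before it fades tends to give fainter labeling that differs more between fish. The likely reason, although unproven, is that calcium must build up and the protein is slow to become convertible. Neither agarose nor a laser would remove that lag.

1. Check that your target cells are green. Even pan-neuronal lines can miss Mauthner cells.
2. Measure irradiance where the head sits. At about 1.1 W/cm², aim for 12.5-25 s of light in total.
3. Program about 100 taps, each with a 250-ms pulse starting 750 ms later. A few long exposures make noisier maps. If you need a narrower window, use 125 ms starting at 625 ms, and accept smaller fold changes.
4. Leave about 45 s between taps, and expect some habituation anyway.
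5. Give control larvae the same taps and light, with each pulse ending as the tap begins. This also matches slow changes in behavioral state. The fish can see the laser, so confirm that both groups flick equally often.
6. Register the stacks to an atlas and find each region's red/green ratio, R. For every fish and region, report log2(R / median control R).
7. Look for auditory and reticulospinal regions near the top of the ranking. If they are faint and erratic, reconsider the onset before turning up the laser.

These timings rest on one behavior in one line, and experience elsewhere is mixed. Before the main run, try onsets of 250, 500, 750 and 1,000 ms with about ten larvae each. Keep whichever labels your preselected regions strongly and reproducibly.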